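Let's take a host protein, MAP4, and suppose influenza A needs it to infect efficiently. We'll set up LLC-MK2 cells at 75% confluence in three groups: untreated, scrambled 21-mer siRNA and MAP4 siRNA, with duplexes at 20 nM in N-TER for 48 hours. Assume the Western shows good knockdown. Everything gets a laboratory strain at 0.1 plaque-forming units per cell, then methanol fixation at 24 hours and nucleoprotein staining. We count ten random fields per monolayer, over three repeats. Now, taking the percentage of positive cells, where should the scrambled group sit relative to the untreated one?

The scrambled duplex should leave MAP4 intact, so any difference from untreated cells would have to come from transfection itself or from an accidental sequence effect.

One possibility is that the RNA triggers an interferon response and makes the cells resistant. This would require enough signalling to establish an antiviral state across much of the monolayer. A standard synthetic 21-mer is a poor trigger, however: it is too short to activate MDA5 or PKR efficiently and lacks the 5′ triphosphate favoured by RIG-I. Certain sequences stimulate TLR7 or TLR8, but that is chiefly a concern in immune cells. At 20 nM in a kidney epithelial line, substantial protection is unlikely.

The N-TER peptide could also disturb membranes or endosomes, which influenza uses for entry, or reduce cell numbers through toxicity. Infection comes 48 hours after transfection begins, by which time acute effects on uptake should largely have subsided. Scoring the percentage of positive cells also absorbs modest differences in cell number. Shifting the result appreciably would probably take obvious toxicity or thinning of the monolayer, which is not expected at an ordinary reagent dose and would be apparent during counting.

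The scrambled group should therefore sit at about the same level as the untreated group, within the variation between repeats, so that it reads near 100% when normalised to untreated. The absolute percentage is less predictable. A single round at 0.1 plaque-forming units per cell would nominally infect about 10% of cells, and spread or particles that express nucleoprotein without forming plaques could raise that figure in both groups alike. The MAP4 siRNA group should fall clearly below both, with the scrambled group serving as its main comparator.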